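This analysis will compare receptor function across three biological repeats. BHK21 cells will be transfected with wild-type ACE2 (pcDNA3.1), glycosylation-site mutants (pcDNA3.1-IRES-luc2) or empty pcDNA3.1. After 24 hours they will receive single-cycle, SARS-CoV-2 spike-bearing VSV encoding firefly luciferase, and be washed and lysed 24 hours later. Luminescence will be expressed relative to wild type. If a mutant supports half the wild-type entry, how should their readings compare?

The luminometer responds to all firefly luciferase in the lysate, whatever its origin. The virus supplies one source, but the mutant plasmids supply another, because luc2 is also a firefly luciferase, translated from the IRES on the receptor transcript. It uses the same substrate, and washing cannot remove it from inside cells. The wild-type and empty plasmids lack it.

If a mutant supported no entry at all, or no virus were added, its wells would still glow after 48 hours of CMV-driven expression. Subtracting the empty-vector reading would not correct this. Plasmid light equal to just half the wild-type viral signal would make a half-functional mutant look normal. Even allowing for less efficient IRES translation, transient luc2 expression is usually very bright and could readily match or exceed the viral signal.

Mutant overexpression might also alter cell health, nonspecific uptake or reporter production. However, glycosylation-site variants of one receptor are unlikely to change these enough to rival a second luciferase source. Differences in surface ACE2 are more plausible, particularly with different backbones, and should be measured before reduced entry is attributed to receptor function.

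The mutant therefore should not be expected to read 50% of wild type. It will read that half plus its plasmid-derived signal, most likely appearing equal to or above wild type, possibly far above, and this will recur in all three repeats. Uninfected wells for every construct will reveal the size of the contribution, although subtraction is unreliable if it dominates or if VSV suppresses host expression. The sound fix is to put the mutants in the same luciferase-free pcDNA3.1 as wild type, or to use matched backbones with a distinct viral reporter such as GFP or NanoLuc. Half the entry should then give about half the background-corrected signal, within the assay's linear range.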